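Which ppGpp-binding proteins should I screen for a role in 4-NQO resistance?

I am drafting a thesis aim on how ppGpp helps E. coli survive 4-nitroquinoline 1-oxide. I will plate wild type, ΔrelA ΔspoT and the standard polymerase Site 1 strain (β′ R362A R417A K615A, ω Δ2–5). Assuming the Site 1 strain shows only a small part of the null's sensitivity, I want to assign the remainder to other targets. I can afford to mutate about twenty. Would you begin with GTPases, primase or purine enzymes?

Best answer: I would make one more polymerase strain before choosing any of them, because most of your remainder is likely to disappear.

The standard allele gives a mild 4-NQO phenotype. Another mutant of the same site, KIDQ, is nearly as sensitive as ΔrelA ΔspoT, chiefly because its elongating polymerase has essentially stopped binding and responding to ppGpp. Your subtraction would credit other proteins with protection that belongs to Site 1. I think the standard mutant still holds ppGpp through the guanine contacts it keeps, and I favor that reading over one based on KIDQ's slightly faster transcription.

Here is how I would rewrite the aim.

1. Introduce K615A, I619A, D622A and Q623A into rpoC, which encodes β′. Start from your wild type so that ω is complete.
2. Put the same allele into the ppGpp-null background, and sequence both constructs.
3. Plate dilutions of wild type, KIDQ, the null and the combination across a range of 4-NQO concentrations. Include your standard strain if you want to see the difference yourself. Use doses at which even the most sensitive strains give countable survivors, and normalize to drug-free plates.
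4. Check that KIDQ lies near the null and that the combination is no worse than the null. Together these indicate that the mutation removes protection supplied by ppGpp.
5. Before drawing anything from a mild allele, compare its purified polymerase with wild type for ppGpp-induced pausing or binding. For binding, hold radiolabeled ppGpp at 0.1 µM, vary elongation complex from 0.1 to 12.5 µM and spot onto nitrocellulose. Even wild type will not plateau, and going higher causes precipitation, so faint binding can go unseen.

Make this comparison your first aim, and spend the money on twenty other targets only if a substantial, reproducible gap remains between KIDQ and the null.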